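**Image live-applied nuclear dyes before wetting cryosections**

Hoechst 33342 and SYTOX Green applied to live tumor slices spread to all nuclei when cryosections are hydrated, even after washing, overnight paraformaldehyde fixation and sucrose cryoprotection. Dry sections retain the Hoechst pattern that marks where reagents were delivered. If you rehydrate, immunostain and image everything together, you lose that map, and SYTOX Green no longer identifies which cells died in culture.

Record the pattern first:

1. Mark delivery regions in the live slice with 16 µM Hoechst for the last 2 hours of delivery.
2. For dead cells, follow with 0.5 µM SYTOX Green for 1 hour. Wash and image the intact slice's labeled surface.
3. After fixation and cryoprotection, cut serial 14 µm cryosections across the delivery regions.
4. Image the sections dry, without buffer or mountant, capturing the Hoechst pattern and tissue outline.
5. Immunostain the same section or an adjacent one.
6. Align the images by tissue shape, rather than the response you are measuring. Take delivery positions from the centers of the dry Hoechst bands.

This is workable, although its alignment accuracy isn't established. Hoechst also diffuses sideways in live tissue, about half a millimeter over 48 hours, so not all stray signal comes from wetting.

The likely explanation for spreading on hydration is that leftover free dye reaches cells that are now all dead and permeable, but this isn't established. Dye could instead detach from labeled nuclei and bind others, so extra washing may not help. Imaging before wetting avoids the problem either way.

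The spreading is known for these two dyes in fixed tumor cryosections, and isn't established for other dyes, tissues or preparations. Whether dry sections give reliable SYTOX Green counts isn't established, so measure that dye on the intact slice.

To skip dry imaging or assess another system, image a spare section dry, then at identical settings after wetting and after your full protocol, omitting nuclear counterstains. Keep an adjacent section dry for comparison. If the pattern spreads or fades only in the wetted section, image dry. If it holds, image everything together, without counterstains that would mask it, as DAPI masks Hoechst. If it is missing when dry, check delivery and processing. This shows whether wetting changes the pattern, but not why.

Wet imaging remains right for counterstains meant to label every nucleus, for proteins fixed in place, such as GFP, and for live, intact slices after brief washes. But if you need a cryosection to show where Hoechst was delivered, image it dry first.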